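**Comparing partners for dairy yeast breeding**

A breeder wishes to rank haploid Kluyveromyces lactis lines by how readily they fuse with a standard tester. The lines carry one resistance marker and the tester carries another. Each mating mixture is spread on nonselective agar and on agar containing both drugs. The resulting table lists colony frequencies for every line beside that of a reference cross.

Each selected colony arises through two events, fusion and outgrowth, so frequencies reflect their product. Even a capacity for dikaryotic growth does not ensure the second. In *Cryptococcus deneoformans*, with its frequently early karyogamy, one KAR5-deficient parent reduces recovery three- to fourfold while cell fusion remains normal. Other species need their own measurements.

Therefore, label the tester fluorescently and rank lines by the fraction of about 100 joined pairs sharing signal. Normalize this fraction (F) and colony frequency (R) to the reference. Where pairing rates match, R/F approximates relative outgrowth.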